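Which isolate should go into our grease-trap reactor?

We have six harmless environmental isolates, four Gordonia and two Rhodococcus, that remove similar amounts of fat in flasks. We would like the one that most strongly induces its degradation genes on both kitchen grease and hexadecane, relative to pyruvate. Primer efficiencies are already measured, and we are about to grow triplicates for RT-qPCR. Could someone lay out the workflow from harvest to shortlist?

Best answer: A quick shortlist could end up rewarding whichever isolate's RNA best survived extraction. People tend to attack these waxy bacteria with steel beads, which leave most samples empty or degraded. Extra force or guanidinium will not rescue them. What matters most is using very concentrated lysozyme and following it with a silica column, a combination that succeeds almost every time.

1. Pilot the steps below on each substrate class, since surface hydrophobicity is a poor guide to which isolates will give trouble. With success rate p and independent failures, the chance of at least three good preparations from four cultures is p⁴ + 4p³(1 − p). One spare is enough around p = 0.9, but allow two around 0.8.
2. Spin down approximately 10 mg of wet cells and discard all the liquid.
3. Rinse dense, greasy aggregates in 500 µL of 0.1% Tween 80 followed by 500 µL of 0.5% NaCl, and drain again. Skip this for loose hexadecane clumps.
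4. **Digest in 100 µL of 40 mg/mL lysozyme for a whole hour at 37 °C.** Add no SDS, and do not economize on dose or time.
5. Mix in your silica kit's lysis buffer and complete its protocol, eluting in 50 µL. Expect failure if you swap in TRIzol.
6. Apply DNase and set up controls lacking reverse transcriptase, as plenty of DNA can come through.
7. Require A260/280 above 1.8, A260/230 of 2.0 or more, and clean 23S and 16S bands in a ratio around 1.4–1.5. A smear or a ratio at or below 1 means you should use a spare.
8. Calculate efficiency-corrected induction over pyruvate, normalized to stable reference genes, and rank the isolates.

Experience with this extraction is confined to one laboratory and one kit, so your pilot matters. Transcripts may also change during the incubation. Before separating close contenders, check them against cells stabilized immediately on sampling.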